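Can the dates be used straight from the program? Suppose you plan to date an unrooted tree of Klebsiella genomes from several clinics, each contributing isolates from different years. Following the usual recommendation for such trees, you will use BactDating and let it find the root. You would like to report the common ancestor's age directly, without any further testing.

Keep BactDating, but check the fit. On simulated strict-clock trees from constant-size populations, it fails diagnostics about 5% of the time or less, against roughly 20-40% for TreeTime or rtt with node.dating, which misplace the root. That does not guarantee your dates. When simulated subgroups are sampled in different years, as your clinics will be, even BactDating can date the root decades too recently, with only the residual check flagging it. Before reporting an age, run both posterior predictive and residual checks in DiagnoDating, testing residuals on posterior trees.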